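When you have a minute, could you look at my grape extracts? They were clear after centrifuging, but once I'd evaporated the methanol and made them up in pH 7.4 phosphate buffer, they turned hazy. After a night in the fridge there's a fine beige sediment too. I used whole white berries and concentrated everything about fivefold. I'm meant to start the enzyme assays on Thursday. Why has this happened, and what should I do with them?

Most likely, skin waxes and seed lipids that were soluble in methanol have come out in the buffer, helped by concentration and chilling. Tannin complexes with protein or pectin come next, followed by tartrate or calcium phosphate salts. Even a clear methanol extract can hold protein, and the grape thaumatin-like proteins that cloud white wine may have carried through. Check the pH first, because concentrated grape acids can overwhelm the buffer.

Spin down three small aliquots and try one pellet in methanol, one in warm water and one in dilute HCl. Dissolving in methanol points to waxes or phenolics, in warm water to potassium bitartrate, and only in acid to calcium salts. A stubborn beige residue suggests tannin complexes. In that case, run pellet and supernatant on SDS-PAGE with Coomassie staining, looking for bands around 20 to 35 kDa. Fruit protein can itself inhibit some enzymes, so separate any you find before crediting activity to polyphenols.

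Salts can simply be spun off. Otherwise, centrifuge at 10,000 g for ten minutes, take up the pellet in a little DMSO, and test both portions from one extract before Thursday. If the pellet is inactive, use the supernatants. Avoid filtering, since membranes can bind tannins.

If the pellet is active or won't dissolve, make fresh extract, clean it on a C18 cartridge and prepare a DMSO stock. Dilute just before assaying to 1% DMSO or less, with matching solvent controls and enzyme-free blanks.

Meanwhile, freeze the extracts in well-mixed aliquots today, as phenolics oxidise at pH 7.4. Remake any that have noticeably browned.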